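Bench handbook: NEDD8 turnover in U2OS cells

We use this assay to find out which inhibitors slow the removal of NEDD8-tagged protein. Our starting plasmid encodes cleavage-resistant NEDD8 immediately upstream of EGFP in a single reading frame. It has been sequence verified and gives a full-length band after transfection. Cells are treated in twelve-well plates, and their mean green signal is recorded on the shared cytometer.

1. Add an eight-residue spacer before EGFP. The direct fusion emits so little in mammalian cells that cytometry overlooks most accumulation.
2. Give cells 10 µM MLN7243 for two to three hours, because forced accumulation separates darkness from fast degradation.
3. Divide the fluorescence increase by the GFP band increase, since spacer performance is not established in every line.
4. Compare with a bright, destabilized GFP on the same unsaturated blot. If yours is severalfold dimmer, flow remains unreliable, so replace the spacer or quantify by blotting.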